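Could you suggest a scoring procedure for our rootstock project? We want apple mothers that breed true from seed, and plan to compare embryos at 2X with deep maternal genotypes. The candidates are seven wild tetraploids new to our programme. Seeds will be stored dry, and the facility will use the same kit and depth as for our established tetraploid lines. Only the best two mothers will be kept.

You will be discarding unfamiliar candidates on a score whose normal range you know only from familiar ones. Whenever a class is defined by its usual members, the odd ones risk being counted out. In spectra of ice grains from space, phosphate-rich grains probably go missing from the salty category when the sodium line isn't recorded, because they lack the other peaks that identify commoner salts.

For you, the established lines are the common salts. Adopt their cutoff, and a wild mother with noisier scores could have all her clones labelled as crosses. You might discard your best tree.

Some apples really do mismatch their own DNA that badly, and keeping ploidy, kit and depth the same is no protection. We don't know why. So submit one to three replicates of each candidate's DNA at 2X with her embryos, plus known clones and sexual controls. Examine replicates by mother before fitting fifth-percentile cutoffs, and handle low groups separately. Where a group lacks known clones, lower its heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones, roughly one point. Choose your two mothers from those calibrated calls.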